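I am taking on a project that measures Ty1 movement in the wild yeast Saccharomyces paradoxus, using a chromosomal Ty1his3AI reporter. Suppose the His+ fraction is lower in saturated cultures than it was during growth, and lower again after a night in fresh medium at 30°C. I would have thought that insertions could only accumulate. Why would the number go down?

Such numbers arise when a marker isn't stably inherited, or its carriers grow or plate worse than their neighbors. Similar declines occur in BY4741/BY4742 Saccharomyces cerevisiae, but even there the cause is unknown. Marked cells might stall or be outcompeted, or intermediates that would finish inserting after plating might disappear. I can't assume the same size or explanation in my species, so I'll check all three stages in replicate. For comparisons, I'll plate mid-exponential cells directly after similar numbers of doublings, without treating the higher values as true insertion rates.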